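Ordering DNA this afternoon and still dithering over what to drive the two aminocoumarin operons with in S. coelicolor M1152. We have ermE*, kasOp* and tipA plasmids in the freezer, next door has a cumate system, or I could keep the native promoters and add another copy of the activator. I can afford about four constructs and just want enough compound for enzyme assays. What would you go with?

I'd keep the native promoters and add a copy of the activator under ermE*. Aminocoumarin clusters generally express well in M1152, extra novG is known to raise novobiocin production in S. coelicolor, and one small construct should lift both operons while preserving their balance. Give it a good ribosome binding site and a compatible marker and integration site, such as phiBT1 if the cluster occupies phiC31.

Spend the second construct on the same activator under kasOp*, which is usually stronger. If your cluster has both novE and novG counterparts, include both in these designs. Use the last two to put kasOp* directly in front of each operon, combined in one strain, as your fallback if activation is weak. Make sure the resistant gyrB is still expressed.

Cumate is worth borrowing if the constitutive versions give few or sickly exconjugants, since you can grow first and induce later. I'd skip tipA, which is leaky and needs thiostrepton.

Compare three exconjugants of each with the unmodified cluster in 50 mL production cultures, extracting both broth and mycelium around days five and seven. Even 10 mg/L should cover plenty of enzyme assays from a liter or two, so scale up the first strain that gets there.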